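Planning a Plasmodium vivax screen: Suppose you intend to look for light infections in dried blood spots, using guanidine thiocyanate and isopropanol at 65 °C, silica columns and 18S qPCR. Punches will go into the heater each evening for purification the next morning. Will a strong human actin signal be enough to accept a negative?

No. Overnight heating in this buffer makes scarce P. falciparum DNA undetectable in laboratory-made spots, while actin gets stronger. The cause is unknown, and the effect is not established for vivax, so check for it.

Lyse three matched weak vivax spots for one hour and three overnight, with blanks. Purify together and compare parasite Cts. A vanished signal, or a rise beyond replicate scatter, rules out overnight lysis.

Meanwhile, use 3 M guanidine thiocyanate with 16.7% isopropanol for one hour at 65 °C, purify promptly, and require a working weak positive and clean blank in every batch.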